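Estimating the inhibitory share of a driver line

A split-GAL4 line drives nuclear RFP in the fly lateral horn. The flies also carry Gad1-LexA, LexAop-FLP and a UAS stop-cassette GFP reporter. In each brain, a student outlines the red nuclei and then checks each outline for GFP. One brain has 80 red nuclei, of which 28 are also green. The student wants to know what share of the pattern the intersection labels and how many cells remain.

Division and subtraction become unsafe when parent and intersection counts come from different genotypes, because the intersection can label cells outside the counted parent pattern. Here, both colours were scored in one brain, and GFP was recorded only in red cells. Each of the 28 therefore belongs to the 80.

Calculate as usual. The share is 28/80, or 35%, and the remainder is 80 − 28, or 52 cells. Repeat this for every brain, and report the mean, spread and number of animals, calling the groups Gad1 intersection-positive and intersection-negative.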